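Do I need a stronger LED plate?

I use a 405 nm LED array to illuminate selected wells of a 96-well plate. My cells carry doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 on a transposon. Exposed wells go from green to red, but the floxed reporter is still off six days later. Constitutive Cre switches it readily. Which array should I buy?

Change the construct before buying anything. Your LEDs already convert PhoCl, and Cre caged at both ends can convert without recombining, possibly because release takes two cuts. Rebuild it as Cre-PhoCl-ERT2-ERT2, with complete Cre and a free N-terminus, so that one cut detaches both anchors. Some dark activity will persist, so induce gently: try 2-10 nM doxycycline for 24 hours, wash and illuminate promptly. The evidence is limited, so confirm after five to six days that lit wells show more reporter switching than induced wells kept dark.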